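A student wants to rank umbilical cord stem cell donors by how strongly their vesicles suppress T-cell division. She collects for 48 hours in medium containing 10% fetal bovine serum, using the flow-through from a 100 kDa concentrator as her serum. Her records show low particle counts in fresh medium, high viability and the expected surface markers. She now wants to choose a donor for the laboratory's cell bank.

**Question 1. Do her records show that these cultures are suitable for ranking donors?**

They do not. The concentrator removes the great majority of serum protein, growth factors included. Even at 10%, such serum can weaken proliferation and immunomodulation within two days without disturbing viability or markers. She might therefore bank whichever donor best tolerates poor medium. Some cultures cope, and she needs cell counts against untreated serum to learn whether hers do.

**Question 2. How should she prepare the serum instead?**

She should precipitate its particles with polyethylene glycol (PEG). Clearance is similar, but about half the protein survives, compared with little more than a tenth after ultrafiltration.

For a final percentage c, the volume of sterile 50% w/v PEG 6000 is serum volume × c/(50 − c). To reach 10%, she mixes 10 mL into 40 mL serum. After a night at 4°C, she centrifuges at 1,500 × g for 30 minutes, discards the pellet and sterile-filters the liquid. Adding this at 5% supplies 4% original serum and at most 0.5% PEG.

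She scores each lot as percent particles removed over percent protein lost, allowing for dilution. If too many particles remain, she finds the lowest adequate concentration within 10–16% PEG. Should PEG be prohibited, she can ultracentrifuge 25% serum for 18 hours at 120,000 × g, accepting higher background.

**Question 3. What must she establish before naming the best donor?**

She must confirm that each donor's cells keep pace with cultures in 4% untreated serum for 48 hours, because the recipe rests on one laboratory's experience with one cell type. Next, she counts particles in conditioned and identically handled cell-free medium, dividing for purity and subtracting for yield. These estimates include lipoproteins and aggregates. Finally, she compares suppression at equal net doses, with cell-free and PEG-only controls. Whether leftover PEG alters vesicle formation, cargo or uptake remains untested.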